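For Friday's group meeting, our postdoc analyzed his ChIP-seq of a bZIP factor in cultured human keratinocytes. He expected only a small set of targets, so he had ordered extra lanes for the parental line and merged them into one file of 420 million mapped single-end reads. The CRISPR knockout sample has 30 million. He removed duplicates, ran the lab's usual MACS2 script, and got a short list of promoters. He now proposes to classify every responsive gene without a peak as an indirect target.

That classification should wait. The extra lanes left the ChIP fourteen times deeper than the knockout, and MACS2's built-in scaling does not reproduce what a shallower library would show. When sites are few, the merged file can yield roughly half as many peaks as random portions of it. Direct targets could therefore be labeled indirect. Duplicate removal may limit peak height while background grows, although that cause is unconfirmed.

I recommend the following reanalysis, in which the second and third steps matter most.

1. Return to the merged file that still contains duplicates, and estimate fragment length L by strand cross-correlation.

2. Take five random subsets at 1 to 1.5 times the knockout's depth. A target of 42 million gives a fraction of 42/420, so use `samtools view -b -s 11.1`, then 12.1 and so on through 15.1.

3. Run each against the knockout at q = 0.05, and compare with the merged result. If the merged file finds fewer peaks, it should not define the confident set. This check is essential because the effect has little documentation beyond one factor and an early MACS2 version.

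4. Produce permissive lists from the same subsets using `-p 0.001 --scale-to large --nomodel --extsize L`. These will be long and dominated by noise.

5. Apply irreproducible discovery rate analysis to each pair, retaining peaks that pass 0.01 consistently.

6. Set the survivors beside the default subset calls. A match suggests that the list is not short merely because of the threshold. A mismatch calls for other subset depths, in search of a stable list.

7. Examine parental and knockout tracks at the responsive genes, since a faint site can still escape. Record such sites separately.

A low fraction of reads in peaks is expected here, and relative strand correlation is a better guide to quality. Because all five subsets come from one preparation, he still needs a biological replicate or ChIP-qPCR against the knockout.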